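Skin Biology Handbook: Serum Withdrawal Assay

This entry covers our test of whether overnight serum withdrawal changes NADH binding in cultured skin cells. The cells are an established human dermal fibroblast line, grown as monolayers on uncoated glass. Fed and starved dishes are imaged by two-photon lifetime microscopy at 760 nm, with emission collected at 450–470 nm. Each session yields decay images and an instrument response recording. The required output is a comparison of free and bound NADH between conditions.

Use the standard two-component analysis. The assignment becomes doubtful in keratin-rich cells such as keratinocytes, where keratin's roughly 1.5 ns emission can be counted as bound NADH, especially with excitation from about 780 nm upward. Dermal fibroblasts build their intermediate filaments from vimentin, so this assay needs no wavelength sweep, keratin blot, or knockdown.

1. Keep excitation at 760 nm and use the same power and detector settings for all dishes. Hold temperature and medium pH steady, because both can affect lifetimes.

2. Inspect the photon counts, and exclude fields that bleached or overloaded the detector. Bin neighbouring pixels where the signal is weak, using one rule throughout, because sparse decays give unstable fits.

3. Outline each cell's cytoplasm and leave out the nucleus and background. Compartments differ in their NADH signal, so inconsistent outlines can create false differences.

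4. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with that session's instrument response. The convolution matters because the instrument blurs the early part of the decay. Check that the residuals show no pattern.

5. Assign the fast component, usually near 0.4 ns, to free NADH and the slow component to protein-bound NADH. Binding restricts the molecule's motion and lengthens its fluorescence.

6. Calculate the free-to-bound ratio a₁/a₂ and the mean lifetime τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) for each cell. Include τm because it is more repeatable than the individual fitted values.

7. Compare fed and starved cells across independent cultures. Cells sharing a dish are not independent replicates, so summarize by culture before testing.

Report a lower ratio and longer τm as a shift toward bound NADH, and the reverse as a shift toward free NADH. Include the customary note that the signal also contains NADPH.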